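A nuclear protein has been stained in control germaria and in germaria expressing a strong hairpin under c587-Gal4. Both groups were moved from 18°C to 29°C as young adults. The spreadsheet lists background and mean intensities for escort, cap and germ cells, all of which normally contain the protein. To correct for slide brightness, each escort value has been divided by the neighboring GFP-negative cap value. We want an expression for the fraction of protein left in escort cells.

The cap cells in the denominator are themselves likely targets. Visible GFP requires enough Gal4 to cross a detection threshold, whereas silencing probably needs less and may persist from larval stages. With c587, depletion therefore can extend beyond escort and early follicle cells into cap cells, despite cool rearing.

Write measured intensity as I = B + kPf, where B is background, k is staining gain, P is that cell type's normal abundance, and f is the fraction remaining. Controls have f = 1.

After background subtraction, the escort-to-cap ratio, relative to controls, equals f(escort)/f(cap). Equal depletion in both types would thus look like no knockdown.

P can differ between types, so cancel it by comparing like with like under matched staining and imaging:

f = (I − B) in knockdown / (I − B) in control.

If k varies, first divide each corrected intensity by the corrected germ cell signal, which should be unaffected. Calculate f for cap cells as well, and check another hairpin. Existing evidence for their depletion is qualitative and supplies no value to plug in.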